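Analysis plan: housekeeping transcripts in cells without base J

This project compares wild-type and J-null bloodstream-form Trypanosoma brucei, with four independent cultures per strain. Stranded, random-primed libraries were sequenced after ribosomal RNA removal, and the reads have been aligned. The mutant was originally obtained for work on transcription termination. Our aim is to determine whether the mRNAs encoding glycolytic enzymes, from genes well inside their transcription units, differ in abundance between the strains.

We will run a standard differential expression analysis on the existing libraries.

Library choice becomes a problem when termination is judged from antisense RNA. Depleted libraries contain about 10–100 times as much wild-type antisense as poly(A) libraries and can miss the local peaks caused by J loss. Our endpoint, however, is sense mRNA within units. Sense coverage is similar in the two preparations, and stranded counting keeps the antisense background out of the measurement. Additional poly(A) libraries are therefore unnecessary.

1. We will confirm read orientation and count sense fragments per gene, pooling near-identical tandem copies.
2. We will inspect replicate clustering for outliers and batch effects.
3. We will give DESeq2 the raw counts for all genes, with strain as the factor of interest.
4. We will report fold changes and confidence intervals for the glycolytic genes, using a false discovery rate of 5%.

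Conclusions will describe steady-state transcript abundance in rRNA-depleted RNA and will make no claim about termination.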